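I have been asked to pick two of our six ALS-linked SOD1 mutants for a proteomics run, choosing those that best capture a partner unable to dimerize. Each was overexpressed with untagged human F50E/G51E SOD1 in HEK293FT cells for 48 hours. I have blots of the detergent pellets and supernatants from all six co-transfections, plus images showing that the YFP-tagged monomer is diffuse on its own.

I cannot rank capture from these pellets. Although nearly native when purified, F50E/G51E alone becomes about as insoluble as A4V under these conditions. Diffuse YFP offers no reassurance, because insolubility does not require visible inclusions.

I will express the untagged monomer alone under identical conditions and divide pellet signal by supernatant signal, alongside wild-type and A4V standards. Unless it behaves like wild type, I will compare that ratio with and without each mutant at 24 and 48 hours. Co-expression can shift the background, so subtraction is unsafe. Choosing mutants will also require independent evidence of association.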